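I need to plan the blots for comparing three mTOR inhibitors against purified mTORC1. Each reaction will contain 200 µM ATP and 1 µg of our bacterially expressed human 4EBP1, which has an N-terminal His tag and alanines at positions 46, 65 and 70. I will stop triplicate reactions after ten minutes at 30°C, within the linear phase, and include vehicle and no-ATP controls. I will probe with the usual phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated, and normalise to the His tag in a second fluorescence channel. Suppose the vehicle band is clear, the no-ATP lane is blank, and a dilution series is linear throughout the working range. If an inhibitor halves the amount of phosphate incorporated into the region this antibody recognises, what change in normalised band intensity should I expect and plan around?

An antibody that binds when either of two sites is phosphorylated need not count phosphates. On wild-type 4EBP1, a molecule modified at both Thr37 and Thr46 could give much the same signal as one modified at only one. An inhibitor could then remove half the phosphate while leaving most molecules detectable, and the blot would understate its effect.

My substrate, however, has alanine at position 46, leaving Thr37 as the only site this antibody can report. Each molecule carries either one relevant phosphate or none, so halving the phosphate in that region must halve the number of molecules recognised. That holds whether the vehicle reaction modifies a small or a large share of the protein. The alanines at 65 and 70 remove later phosphorylation events that Thr37 does not depend on. Could the substitutions weaken antibody binding or make the protein a poorer substrate? They might, but every lane contains the same construct, and the clear vehicle band shows that enough activity and binding remain.

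The measurement could still distort the ratio if it had a background floor or a saturation ceiling. Bacterial expression should leave Thr37 unmodified, and the blank no-ATP lane confirms that neither existing phosphate nor binding to unphosphorylated protein contributes appreciably. The linear dilution series argues against saturation across my working range. The N-terminal His signal should report total substrate regardless of phosphorylation, so dividing by it corrects loading without changing the expected ratio.

Stopping within the linear phase also means that the vehicle reaction has not plateaued and allowed inhibited reactions to catch up. The 200 µM ATP will influence how much of a competitive inhibitor is needed to halve incorporation, but not the signal once it has been halved.

I can therefore be confident of a proportional response, within ordinary scatter among triplicates. I will run the blots as designed and plan around a 50 percent fall in normalised intensity relative to vehicle.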